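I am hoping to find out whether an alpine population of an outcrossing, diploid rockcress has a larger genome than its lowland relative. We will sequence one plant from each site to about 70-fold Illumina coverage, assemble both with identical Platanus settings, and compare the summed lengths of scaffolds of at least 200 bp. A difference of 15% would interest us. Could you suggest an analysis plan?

First make sure that assembly behavior cannot supply your difference. In the nematode *Halicephalobus mephisto*, which is about 1% heterozygous, shattered short-read assemblies overshoot by around 50% even as they lose real sequence. That would swamp a 15% signal. The pattern is not established in plants, and identical settings do not guarantee equally good assemblies, so begin by testing each plant separately.

1. Estimate heterozygosity from its raw reads with GenomeScope.
2. Assemble with several k-mer steps.
3. Sum each result from 200 bp upward and from 1 kb upward. In the nematode, most of the surplus lies between those limits.
4. Map that plant's reads back using BWA-MEM, call SNPs using BCFtools, and set SNPs per base against the GenomeScope value.

Treat a sharp contraction plus depressed heterozygosity as grounds to reassemble with another setting or assembler. Simply comparing the 1 kb totals is unsafe, because in the worm that filter converts an overestimate into an underestimate and removes genes. Compare the plants' assembly lengths only once both have contiguous assemblies that pass.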